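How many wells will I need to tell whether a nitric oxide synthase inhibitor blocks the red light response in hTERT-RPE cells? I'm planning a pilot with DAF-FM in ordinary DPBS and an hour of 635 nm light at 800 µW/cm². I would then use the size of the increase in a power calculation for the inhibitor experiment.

Put 8 mM sodium pyruvate in that DPBS first, or you'll have no increase to block. At your dose, these cells brighten by about 15% with pyruvate, show no detectable change unfed and dim with succinate. Leaving out pyruvate also lowers the baseline severalfold, though why is still uncertain. Pilot any other fuel alongside pyruvate, giving each buffer its own foil-covered wells on the same plate. Then base your power calculation on the raw lit-minus-covered difference and scatter in pyruvate, and keep that buffer in every inhibitor and vehicle group.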